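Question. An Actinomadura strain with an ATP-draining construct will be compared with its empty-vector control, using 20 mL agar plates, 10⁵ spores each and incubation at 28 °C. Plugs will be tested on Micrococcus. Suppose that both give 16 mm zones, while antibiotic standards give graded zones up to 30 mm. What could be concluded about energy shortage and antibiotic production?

Model answer. The assay might seem to have reached its ceiling, but the standards exclude that. More troubling is that the control could acquire the treatment by another route, which makes even an important factor seem dispensable. Similarly, a protein normally paired by an iron–sulfur cluster can be found paired without it, probably because a stray metal fills the site.

Here both crowded cultures may lack energy, so equal zones cannot show that energy shortage is irrelevant.

Dense lawns can induce antibiotics in Streptomyces controls, probably through starvation, masking an ATP drain. Support from other labs is mixed, so check this in Actinomadura. Repeat at about 10³ spores per plate, beside 10⁴ and 10⁵, and compare where control zones are small. Analyse extracts by LC-MS before accepting that production is equal.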